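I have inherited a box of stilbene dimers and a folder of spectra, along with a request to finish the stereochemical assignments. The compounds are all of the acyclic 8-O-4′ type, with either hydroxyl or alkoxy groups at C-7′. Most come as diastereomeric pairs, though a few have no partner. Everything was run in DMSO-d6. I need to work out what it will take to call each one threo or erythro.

My instinct is to tabulate J(7′,8′), but in this solvent I would get about 6.3–6.4 Hz for either alcohol and risk calling erythro compounds threo. I cannot trust the ether couplings just because they lack that hydroxyl, and ROE is no better.

What I really need is comparable carbon data. I will pair the samples, matching C-7′ substituents, and rerun any pair acquired under different conditions. C-7′ and C-8′ swap order between alcohols and ethers, so I must trace them through HSQC and HMBC. Whichever partner has both about 0.5–1 ppm downfield becomes my working threo.

That is a slim margin, so I also want an alcohol pair in acetone-d6. I will read H-8′, avoiding the hydroxyl splitting on H-7′, and expect my threo near 7.0 Hz and my erythro near 5.8 Hz. I should remember that this check has little backing and none for ethers.

Lone isomers and conflicting results stay tentative. Any literature shifts I use must come from the same solvent, and I can report only relative configuration.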